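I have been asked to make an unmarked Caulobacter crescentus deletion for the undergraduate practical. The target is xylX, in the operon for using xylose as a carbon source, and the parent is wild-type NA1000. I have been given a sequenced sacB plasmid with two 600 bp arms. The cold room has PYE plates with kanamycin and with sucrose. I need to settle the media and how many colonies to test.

The standard route is two-step exchange on PYE, and its weakness is that certain envelope mutants may never be recovered there. OpgH depletion strains are the case I remember. They need building in M2G with inducer, probably because PYE is so low in osmolarity, even though they grow well in induced PYE once made. I would therefore try both media for a gene involved in the envelope or osmotic balance.

My target serves xylose catabolism, which cells do not need on peptone and yeast extract. The parent is wild type, so I am not modifying an OpgH depletion background either. Nothing here calls for slower plates, and I will use the PYE we have.

I will select integrants on kanamycin at 30°C, grow a couple overnight without antibiotic, plate on sucrose and patch for kanamycin sensitivity. With matched arms, roughly half of those should carry the deletion, so about 24 PCRs with primers outside the arms is ample. Then I will restreak a positive, sequence the junction and freeze it.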